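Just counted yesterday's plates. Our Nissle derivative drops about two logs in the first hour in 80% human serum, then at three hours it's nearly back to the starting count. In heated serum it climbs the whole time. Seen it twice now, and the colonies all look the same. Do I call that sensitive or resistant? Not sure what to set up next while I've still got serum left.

I would report it as serum sensitive with regrowth, giving both time points and the growth medium. Nissle itself is serum sensitive when grown in LB, and most likely the complement runs down and the survivors multiply. A resistant subpopulation is less likely, but identical colonies do not exclude it.

Next, repeat in 100 µL reactions and split at one hour, adding an equal volume of fresh serum to one half and heated serum to the other. Count at two and three hours. Renewed killing with fresh serum points to exhaustion, in which case drop the inoculum to about 10^5 CFU/mL.

Alongside, regrow three colonies from the three-hour plates and challenge them beside the original stock. The same initial drop argues against heritable resistance, while better survival means you should freeze and sequence them. If they stay sensitive but the top-up fails, suspect temporary adaptation or protective clumping.

If this supports a safety claim, also test cells grown in M9 glucose, since some E. coli killed after LB multiply in serum after minimal medium.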